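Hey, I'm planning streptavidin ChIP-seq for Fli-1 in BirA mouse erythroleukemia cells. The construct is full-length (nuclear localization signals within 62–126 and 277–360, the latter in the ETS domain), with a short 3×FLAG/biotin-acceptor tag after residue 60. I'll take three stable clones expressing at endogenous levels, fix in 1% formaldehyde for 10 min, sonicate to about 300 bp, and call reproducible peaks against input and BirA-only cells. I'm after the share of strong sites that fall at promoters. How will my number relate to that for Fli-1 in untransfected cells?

I first wonder about import, since the tag sits two residues before a localization region, and acidic FLAG repeats could weaken a nearby basic signal. But that signal's sequence remains intact, and the second lies far away in the untouched ETS domain. Import would have to fall substantially to reorder the strongest sites, which seems unlikely. The tag and its biotin are also well away from the DNA-binding surface.

Next I consider what fixation and capture add. Formaldehyde modifies lysines, which can compromise FLAG recognition, but the acceptor lysine already carries biotin, and that is what streptavidin binds. The beads will also collect naturally biotinylated carboxylases and some sticky chromatin, while sonication favors open promoters. Those effects could inflate the promoter share among weak peaks, but input and BirA-only cells account for much of that background, and I wouldn't expect the remainder to create many strong, reproducible sites.

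Finally, I think about dose. If native Fli-1 remains, matching its level roughly doubles the total. That could fill some weaker sites, but both forms compete for the same sequences, so I expect little change at the top of the ranking.

I therefore expect your promoter share to be close to that of Fli-1 in untransfected cells, with no substantial shift in either direction from the tag. You can use it as an estimate of the native share, provided the promoter window and definition of a strong site are the same.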